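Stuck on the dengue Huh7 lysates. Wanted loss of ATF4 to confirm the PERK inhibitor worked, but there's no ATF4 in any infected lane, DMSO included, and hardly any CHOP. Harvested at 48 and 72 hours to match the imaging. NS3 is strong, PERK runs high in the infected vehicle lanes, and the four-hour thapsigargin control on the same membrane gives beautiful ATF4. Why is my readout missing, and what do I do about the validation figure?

You most likely harvested after the ATF4 window. Dengue can trigger eIF2α phosphorylation early and suppress it later, and ATF4 disappears quickly once its translation stops. PERK can therefore stay shifted with little downstream output. Your thapsigargin lane shows that detection works.

For the figure, look at PERK in the infected inhibitor lanes. If the shift collapses to the mock position, that confirms inhibition, at the same times as the imaging. Show it with NS3 and a loading control, since reduced infection could also reduce the shift, and state that ATF4 was undetectable.

Also blot both harvests for phosphorylated and total IRE1α, since XBP1 splicing can fade too. GSK2606414 can partly lower IRE1α phosphorylation late in Zika infection, though this may not hold for dengue. If the ratio falls, titrate the drug, reading both sensors. There may be no selective dose, in which case report both effects and check your imaging phenotype with PERK knockdown.

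For the next run, I'd add the following:

- Harvest at 6, 12, 24 and 48 hours with matched mocks, blotting for PERK, phospho-eIF2α, total eIF2α and ATF4. Lyse directly in hot SDS buffer to preserve ATF4.

- Challenge mock and infected wells with thapsigargin for the last four of 48 hours. ATF4 in mock alone suggests infection blocks the response, while ATF4 in both suggests the late viral stimulus is too weak.

- Give the same challenge to uninfected wells kept in inhibitor or DMSO for 48 and 72 hours. Loss of ATF4 shows the drug stays active, and provides your fallback panel if infection never induces it.

If the PERK shift is ambiguous, rerun your existing lysates on a 6% gel, with a lambda phosphatase control if the buffer allows.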